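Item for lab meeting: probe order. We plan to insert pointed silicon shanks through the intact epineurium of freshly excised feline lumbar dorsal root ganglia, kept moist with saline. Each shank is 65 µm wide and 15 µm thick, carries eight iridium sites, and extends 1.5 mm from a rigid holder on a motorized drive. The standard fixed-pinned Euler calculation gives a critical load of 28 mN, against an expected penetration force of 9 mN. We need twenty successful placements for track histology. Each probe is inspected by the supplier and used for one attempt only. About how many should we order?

The order is twenty divided by the success rate per attempt. A critical load of 28 mN against a penetration force of 9 mN suggests that nearly every attempt will work, giving about 25 probes with spares. Supplier inspection makes defects unlikely, and single use removes fatigue. The arithmetic also holds: a silicon modulus of about 170 GPa and the stated dimensions reproduce 28 mN for bending across the thin axis.

That figure, however, requires a clamped base and a tip that cannot move sideways. The rigid holder supplies the first condition. The second depends on a wet, curved, tough sheath over soft tissue that has been cut free of its attachments. If the tip skates, or the tissue shears or rolls with it, the shank approaches the fixed-free condition. The effective length factor then rises from 0.7 to 2, and the critical load falls about eightfold to 3.4 mN, well below the force needed to penetrate.

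A pointed tip may seat in its own dimple and gain enough restraint. It must do so within the first few millinewtons, though, and the tissue must then provide lateral stiffness on the order of the load divided by the length, about 6 N/m. That is plausible for a well-held ganglion, but nothing stated establishes it. A motorized drive controls only the base, and continued advance will bow an unrestrained shank until it glances off or breaks. Because every probe meets similar conditions, this could defeat most attempts, and a few spares would not compensate.

The possible buckling loads thus straddle the penetration force, leaving a real risk of systematic failure and no sound basis yet for a full order. About six probes should be ordered first and tried on securely pinned ganglia with the epineurium intact. If nearly all enter, roughly 25 in total should suffice. If they skate or bow, the shank needs support or redesign before more are bought.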